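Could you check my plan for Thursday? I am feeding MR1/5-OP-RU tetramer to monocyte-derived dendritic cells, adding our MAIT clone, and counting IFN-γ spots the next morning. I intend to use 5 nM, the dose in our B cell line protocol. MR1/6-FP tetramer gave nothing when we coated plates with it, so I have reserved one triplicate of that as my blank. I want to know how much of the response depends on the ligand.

Give 6-FP a full dilution series with the dendritic cells present. A tetramer that is silent on plastic can activate a clone when dendritic cells receive it at high concentrations. Coating tests direct recognition, whereas these cells take up the reagent and can move its cargo onto their own MR1. Your proposed blank could therefore contain a response.

1. Dilute both tetramers in matched steps from 5 nM to about 0.01 pM. Expect a half-maximal 5-OP-RU response around 0.2–1 pM, several hundredfold below what cell lines need.
2. Use dendritic cells plus clone, without tetramer, as background.
3. Plot 6-FP separately, and look for an upturn at the top.
4. Assess ligand dependence at a dose where 5-OP-RU is clearly positive but unsaturated and 6-FP matches background.
5. If the control rises, test it plate-bound, without dendritic cells, and with anti-MR1 versus isotype antibody across doses.

The upturn is known from only one clone and its cause is unresolved, so let your own titration establish whether and where it begins.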